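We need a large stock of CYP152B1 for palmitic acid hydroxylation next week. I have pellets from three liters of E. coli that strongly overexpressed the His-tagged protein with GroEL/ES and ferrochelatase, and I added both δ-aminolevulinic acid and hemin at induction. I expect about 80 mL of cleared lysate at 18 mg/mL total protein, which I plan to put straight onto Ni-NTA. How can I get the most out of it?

Incubate the cleared lysate with hemin for 16 hours before it touches the resin. Use 0.02 mg per mg of total protein, or 28.8 mg if your estimate of 1,440 mg holds. Then centrifuge, purify and desalt. Despite your additions during growth, perhaps half the enzyme has no heme, and loading immediately would leave it that way. Treatment should bring occupancy to around three-quarters and increase holoenzyme recovery by about half. This is not established for every CYP152, so keep back an untreated fraction and compare heme occupancy and total activity.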